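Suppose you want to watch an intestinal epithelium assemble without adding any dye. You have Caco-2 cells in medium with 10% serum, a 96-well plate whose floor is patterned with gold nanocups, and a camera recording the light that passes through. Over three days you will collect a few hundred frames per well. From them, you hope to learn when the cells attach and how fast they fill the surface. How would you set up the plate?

Each pixel reports the refractive index just above the metal. A rounded cell puts little of itself there, while a flattened cell puts much more. That is why trusting serum proteins on bare gold costs you signal.

So give the cells a positively charged surface. Polyethyleneimine, or PEI, generally gives Caco-2 firmer attachment and a larger response than untreated gold, poly-L-lysine or collagen IV. Use 50 µL per well at 100 µg/mL, sterile, for two hours at 37°C, and treat the blanks too. Wash twice with sterile water, because leftover polymer is toxic. Only then equilibrate in warm medium and record your baseline.

Next, resist seeding lightly. Ten thousand cells give a scattered signal, so use twenty thousand in 100 µL. Photograph every quarter of an hour, subtract the cell-free background, and confirm the plateau at around 72 hours by staining.

Not every laboratory sees this benefit, so compare coatings and densities on your own plates. And if your question concerns adhesion to a particular matrix protein, coat with that protein.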